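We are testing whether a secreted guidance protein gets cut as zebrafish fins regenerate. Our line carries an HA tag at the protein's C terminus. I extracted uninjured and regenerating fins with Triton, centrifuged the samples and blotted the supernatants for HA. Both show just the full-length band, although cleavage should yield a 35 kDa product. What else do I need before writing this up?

Reporting "no cleavage" now could mistake an unextracted fragment for one that was never made. Drosophila Slit illustrates the risk. Depending on the laboratory, its C-terminal piece is either evident around 80 kDa without collagenase or barely detectable until digestion brings it out around 40 kDa. The cause is unsettled, and your protein may behave differently, so check in fins.

Start with an N-terminal antibody, since a shortened partner would indicate cutting. Read the whole HA lane as well, beyond the predicted position.

Next, account for what you discarded. Heat the Triton pellet in SDS and blot it. Dissociate fresh fins mechanically and blot the medium, using a cutoff well below 35 kDa if you concentrate it.

Finally, try roughly 0.9 mg/mL type VII collagenase on the washed material for 20 minutes at room temperature, then blot the released and pelleted fractions. Include a mock digest, and treat soluble full-length protein to reveal any cutting by the enzyme itself. A band unique to digested tissue is consistent with matrix retention. Until recovery is tested, report only that no fragment was detected in Triton extracts.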